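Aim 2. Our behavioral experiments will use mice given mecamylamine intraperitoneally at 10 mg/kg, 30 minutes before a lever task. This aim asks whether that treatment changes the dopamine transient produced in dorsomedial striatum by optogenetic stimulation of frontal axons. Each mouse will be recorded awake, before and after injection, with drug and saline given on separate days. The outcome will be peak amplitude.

We will divide each animal's amplitude at 30 minutes by its baseline and report the paired difference between drug and saline, with a confidence interval. We expect little change.

Such a result can mislead when it is taken to show that nicotinic receptors are unnecessary, since infusion at the recording site removes over half of this response. This aim, however, concerns the effect of the injected treatment itself, which injection measures directly. We will therefore use the injection sessions alone and report them as the effect of that dose at that delay.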